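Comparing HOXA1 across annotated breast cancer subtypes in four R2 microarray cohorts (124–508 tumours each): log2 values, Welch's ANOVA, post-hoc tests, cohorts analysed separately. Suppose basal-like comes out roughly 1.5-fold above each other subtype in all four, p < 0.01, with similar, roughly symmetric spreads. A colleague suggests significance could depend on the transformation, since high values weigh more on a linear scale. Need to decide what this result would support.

The transformation would matter if a few very high tumours were carrying the basal-like mean, or if the evidence were marginal. Here the log2 values are roughly symmetric with similar spreads, so the difference of about 0.6 log2 units reflects a shift of the whole distribution. High values have already been given less weight by the log scale, which is the appropriate one for microarray intensities because their variation is largely multiplicative. A linear analysis would give somewhat different p-values, but would be a poorer fit to the data. A few stray tumours are also very unlikely to produce the same direction and size of difference in four separately analysed cohorts. There is no reason to redo the analysis on that account.

The result would support a modest, reproducible association: HOXA1 mRNA is about 1.5-fold higher in basal-like tumours than in each other subtype, as a ratio of geometric means. Report it that way, with the confidence intervals and post-hoc p-values for each cohort.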